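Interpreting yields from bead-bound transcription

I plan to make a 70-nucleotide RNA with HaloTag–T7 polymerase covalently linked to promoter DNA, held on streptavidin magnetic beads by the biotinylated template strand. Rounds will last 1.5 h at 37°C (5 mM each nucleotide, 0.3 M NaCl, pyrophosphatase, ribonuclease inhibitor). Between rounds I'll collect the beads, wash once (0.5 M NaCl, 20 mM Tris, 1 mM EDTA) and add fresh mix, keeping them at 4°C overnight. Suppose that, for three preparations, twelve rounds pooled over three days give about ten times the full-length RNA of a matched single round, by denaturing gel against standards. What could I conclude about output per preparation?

Let's imagine that the tenfold figure misled us despite clean gels, and work backwards to what pooling hides.

One possibility is that we lose the catalyst between rounds. If the polymerase is attached through the nontemplate strand, only base pairing holds it to the bead-bound template. But 0.5 M NaCl stabilizes that duplex, EDTA does not break the covalent link, and biotin–streptavidin should tolerate these conditions. Some bead loss and enzyme aging are likely, but the total limits their effect on yield. If we kept only 80% of our output each round, twelve rounds would give under five single-round equivalents. Reaching ten corresponds to a steady loss of roughly 3–4% per round. RNA carried over on the beads cannot inflate the total, because each molecule enters the pool only once.

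The other possibility is that each round runs until nucleotides become limiting, so spare enzyme masks a decline in activity. With 20 mM total nucleotide, our ceiling is roughly 0.29 mM of a 70-mer, or 6 mg/mL, for balanced base composition. We can compare the single-round yield with that. Even if we were close, it would only weaken a claim about enzyme survival, since the RNA we collected would still be real. Measuring the full-length band against standards also keeps leftover nucleotides and abortive products out of that number.

So we can conclude that reusing one preparation for twelve rounds over three days gives about ten times as much full-length RNA as using it once for 1.5 hours. The average round delivers roughly 83% of the single-round yield. That is a real gain per amount of polymerase, DNA and beads, bought with twelve portions of reaction mix and 18 hours of transcription. If we also want to know how much life remains in the beads, we should run aliquots from the first and last rounds separately.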